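A minor reactivity stops being minor when there is a flaskful of the substance that has it. Today's reading was on joining sugars to alcohols through phosphate. Pyridine, the customary solvent, can displace the activated phosphorus group from a reactive sugar, leaving an unwanted salt. Less reactive sugars often escape. What I take from this is that a trusted medium can become a participant when its contents are made more responsive.

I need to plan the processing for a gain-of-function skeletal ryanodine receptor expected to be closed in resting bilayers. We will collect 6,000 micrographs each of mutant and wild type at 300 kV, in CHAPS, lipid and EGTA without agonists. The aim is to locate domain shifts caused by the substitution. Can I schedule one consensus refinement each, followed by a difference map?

That assumes that both proteins ignore their surroundings. CHAPS is my pyridine, wild type my sluggish sugar, and the mutant my reactive one. No covalent attack is implied: this preparation shifts gating towards opening, probably through the detergent. My difference map might mostly show a channel opening, and I'd attribute every movement directly to the substitution. Nor can I simply copy the chemists, who switch to the bulkier solvent lutidine, since replacement detergents may affect gating too.

I must allow for a mostly open mutant beside a closed wild type, even with no agonist. Bilayer recordings at 2 mM ATP and 40 nM free calcium should indicate whether this mutant is a likely case. I'll schedule classification before refinement, assign states from the inner helices and gate radius, and read fractions only against identically prepared and processed wild type. Difference maps will compare closed with closed. If a pilot lacks a closed mutant class, I'll request grids of both proteins with calcium-free calmodulin.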